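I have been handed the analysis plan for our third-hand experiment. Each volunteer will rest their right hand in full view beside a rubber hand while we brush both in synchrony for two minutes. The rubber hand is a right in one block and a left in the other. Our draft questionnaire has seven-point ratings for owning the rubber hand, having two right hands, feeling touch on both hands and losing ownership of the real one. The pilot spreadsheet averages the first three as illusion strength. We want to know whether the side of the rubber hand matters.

Before keeping that average, I should ask what a left hand would do to each rating. Ownership should fall. But the strokes are still synchronous and both hands are visible, so people may feel touch on both about as strongly as before. Averaging in that rating would add noise with little or no difference, and could roughly halve my power. I could end up saying that side is irrelevant when it matters for ownership.

So I will score the four ratings separately and declare rubber-hand ownership primary, with duplicated touch secondary. The primary wording will be "The rubber hand felt like my hand," because anyone looking at a left hand could reject "two right hands" on wording alone.

With block order counterbalanced, I will calculate each person's ownership difference, O = matching minus wrong-sided. The paired test is t = mean(O)/(SD(O)/√n), with n − 1 degrees of freedom, and the effect size is dz = t/√n.

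I will calculate the touch difference, T, in the same way. To say that side affects ownership more than touch, I must test O − T against zero. To call touch unchanged, I need an equivalence test with bounds chosen beforehand. High touch ratings with the left hand will neither show that it was owned nor mean that my control failed.

I also want three checks. Skin conductance responses to threatening each rubber hand will test ownership independently. Comparing ratings of touch on both hands at once with touch alternating between them will test simultaneity. The disownership rating will show whether the real hand stays owned.

For about 80% power, I should allow roughly 25 people for the ratings, or 50 for the weaker skin conductance effect. I will budget for 50 and refine that from the pilot. The evidence that touch is preserved is thin, so I will report the confidence interval for T too.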